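Can preparing a sample hide what you want to detect? In the hippocampus, routine paraformaldehyde fixation leaves many neurons unstained for the nitric oxide synthase they contain, probably because it masks antibody sites. Brief, weaker fixation reveals more of them.

Natural attachments can have a similar effect. On blots, one antibody underreports the lipid carrier ApoE when it bears sialic acid sugars, which possibly cover the recognition site. In either case, signal can fall while the amount of target stays unchanged.

A typical request to our facility runs as follows.

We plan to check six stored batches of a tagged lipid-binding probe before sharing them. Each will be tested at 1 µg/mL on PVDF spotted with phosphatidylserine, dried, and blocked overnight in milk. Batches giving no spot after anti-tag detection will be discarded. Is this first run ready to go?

Your test treats the target before the probe can reach it. Milk, like the fixative or sugars, may conceal the recognition site, which here is a small lipid head group. The mechanism is unconfirmed, but blocking beforehand can erase a phosphatidylserine signal, so you could discard active batches.

We ask for one change. Whereas fixation is made gentler, blocker stays at full strength and simply arrives with the probe. Prepare 5% skimmed milk in PBS with 0.1% Tween 20 on the day, and mix each batch into its own portion. Drop the dried strips directly in, omitting the overnight block, and rock for 1.5 hours at room temperature before washing.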